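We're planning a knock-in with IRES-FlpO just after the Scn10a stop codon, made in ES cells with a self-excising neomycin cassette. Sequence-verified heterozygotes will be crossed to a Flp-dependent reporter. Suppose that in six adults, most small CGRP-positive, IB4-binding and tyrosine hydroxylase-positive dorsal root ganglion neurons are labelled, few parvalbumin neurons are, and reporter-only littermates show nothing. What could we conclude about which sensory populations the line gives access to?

Your pattern fits the known distribution of NaV1.8, which includes peptidergic nociceptors, IB4-binding non-peptidergic neurons and the tyrosine hydroxylase-positive C-low-threshold mechanoreceptors. The tyrosine hydroxylase labelling is therefore expected, and the blank reporter-only littermates exclude appreciable reporter leak.

The main thing I would weigh is that the reporter permanently records any past Flp activity, so labelling need not mean that a neuron still expresses Scn10a. For this to mislead you about adult access, a whole population would have to switch the gene off. These three groups normally keep expressing it, so that is unlikely, although a Flp-dependent virus given to adults may label a somewhat smaller set. Widespread early or germline recombination would also have labelled most parvalbumin neurons.

The insertion could also alter Scn10a expression, or the IRES could give too little FlpO. However, the coding sequence is intact, the selection cassette removes itself, and labelling most of each population shows that there is enough recombinase for this reporter. Channel function would be a separate question for physiological work.

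You could conclude that the line gives genetic access to the NaV1.8 lineage, covering most small peptidergic and non-peptidergic nociceptors and C-low-threshold mechanoreceptors, while largely sparing parvalbumin-positive neurons, which are mainly proprioceptors. I would describe it as a broad small-fibre driver, since it is not restricted to nociceptors. These markers leave its coverage of myelinated nociceptors and touch afferents open.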